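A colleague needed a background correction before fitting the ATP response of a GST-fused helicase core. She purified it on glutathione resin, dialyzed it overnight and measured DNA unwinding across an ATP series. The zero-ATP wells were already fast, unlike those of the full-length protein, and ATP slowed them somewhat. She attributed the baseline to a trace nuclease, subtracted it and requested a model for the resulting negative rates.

The subtraction should be undone, because that baseline may be the helicase using nucleotide it carried from the cells. Overnight dialysis does not guarantee an empty site, and a well-behaved full-length control says little about what a fused core retains. Neither the speed nor the slowing by ATP excludes this.

She should take A260/A280 readings of both stocks, using dialysis buffer as the blank. A core near 1 beside a parent near 0.6 would suggest bound nucleotide or nucleic acid. She should then dialyze a portion until it holds steady around 0.6, check it by SDS-PAGE, and compare it with untreated core at the same concentration, with and without ATP.

If the baseline vanishes and ATP restores unwinding, she should repeat the titration on that material and fit those rates. If the baseline survives depletion, nuclease and passive melting tests come next.

This behavior has been inferred for very few enzymes, so her own comparison is essential. Even confirmed carryover would leave the inhibition by ATP unexplained.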